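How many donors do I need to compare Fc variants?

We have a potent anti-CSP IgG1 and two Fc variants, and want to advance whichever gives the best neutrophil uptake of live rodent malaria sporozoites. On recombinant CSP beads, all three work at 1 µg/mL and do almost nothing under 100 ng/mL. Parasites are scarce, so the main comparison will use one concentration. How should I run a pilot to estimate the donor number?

Most people would pilot at 1 µg/mL and calculate power from that. But beads can badly understate potency: a few ng/mL can drive strong uptake of live sporozoites. If your variants all sit at the ceiling, extra donors won't reveal their potency differences.

First titrate the parent fivefold from 125 to 0.04 ng/mL, alongside a no-antibody control. Evidence for this window is thin, so go lower if uptake stays high throughout, or higher, watching viability, if it keeps rising. Then compare the variants near the midpoint, keeping volume and parasite count constant, and estimate donor numbers from the variability of those paired differences.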